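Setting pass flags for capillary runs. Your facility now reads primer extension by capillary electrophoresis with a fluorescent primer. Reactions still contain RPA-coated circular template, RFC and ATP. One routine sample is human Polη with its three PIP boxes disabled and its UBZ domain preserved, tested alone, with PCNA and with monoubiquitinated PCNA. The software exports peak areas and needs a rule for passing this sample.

Flag a decrease with both clamps as the expected result. Loaded PCNA seems to hinder primer access, and the UBZ cannot stimulate without a PIP box, so a rule requiring unchanged or recovered activity fails good samples.

Divide peak area beyond a fixed product length by total primer and product area, then normalize to the clamp-free reaction. Pass the mutant when both ratios are below one, its clamp-free activity matches a reference, and parallel wild type is stimulated. Existing evidence is qualitative and gel-based, so establish capillary thresholds with verified replicates.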